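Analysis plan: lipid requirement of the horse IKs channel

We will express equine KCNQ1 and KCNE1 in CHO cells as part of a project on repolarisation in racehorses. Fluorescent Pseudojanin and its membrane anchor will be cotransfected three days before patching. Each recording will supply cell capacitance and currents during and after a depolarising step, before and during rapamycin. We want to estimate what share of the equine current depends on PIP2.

The primary analysis will compare current density between groups before any drug is applied. Pseudojanin with its anchor almost abolishes KCNQ1/KCNE1 current in CHO cells without rapamycin. Scaling each cell to its own starting value would conceal that loss and could base our estimate on a small remnant. Findings vary between laboratories and channels, so we will measure whether it happens with our equine clones.

Groups. All cells will receive both channel subunits. One group will also receive active Pseudojanin and anchor, a second catalytically dead Pseudojanin and anchor, and a third neither. The first two will have identical DNA doses and expression times.

Inclusion. Fluorescence will determine which cells are patched. There will be no minimum current, and technically sound recordings with almost none will stay in the dataset. An amplitude threshold would remove the most suppressed cells and make the groups look falsely alike.

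Measurement. Baselines will be taken two minutes after break-in, in drug-free solution. For both end-of-pulse and tail current, we will calculate density (pA/pF) as current divided by capacitance.

Comparison. We will plot every cell in all three groups. The fraction lost before recruitment will be estimated as 1 − (mean active density / mean dead density), with a confidence interval. Reporter imaging will not substitute for this, since limited evidence indicates that Tubby stays at the membrane with constructs that suppress the current.

Contingency. If too little current remains to study, we will first try lower or briefer expression, or consider a voltage-sensitive phosphatase. Neither is a proven remedy, so any change will require a fresh baseline comparison.

Decision. If active and dead baselines agree, we will apply rapamycin and compare after/before ratios with dead controls recorded over the same interval. If the active baseline is lower, we will report that loss and state that the rapamycin response describes only the equine current that remained.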